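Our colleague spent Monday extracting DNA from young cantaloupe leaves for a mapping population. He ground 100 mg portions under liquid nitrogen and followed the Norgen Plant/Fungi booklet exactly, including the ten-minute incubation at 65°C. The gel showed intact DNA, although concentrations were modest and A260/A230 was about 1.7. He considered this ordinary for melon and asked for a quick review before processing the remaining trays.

The handling looks sound, but the lysis temperature should change. With this CTAB kit, young melon leaves tend to give about half again as much DNA at room temperature, and A260/A230 generally improves. His gel shows that the recovered DNA is intact, but it cannot reveal how much failed to bind. Heat may extract polysaccharides that interfere at the silica, although that has not been demonstrated.

He should vortex the powder for 20 seconds with 500 µL Lysis Buffer L and 1 µL RNase A, then stand it at about 25°C for ten minutes, inverting twice. Next he should mix in 100 µL Binding Buffer I, leave it on ice for five minutes, spin it through the filter column for two minutes at 20,000 × g, and finish normally.

Since this advice rests on a single laboratory's experience, he should first run matched halves of about ten spare powders at both temperatures and compare them by fluorometry. He should keep heating any grass samples or SDS-based preparations.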